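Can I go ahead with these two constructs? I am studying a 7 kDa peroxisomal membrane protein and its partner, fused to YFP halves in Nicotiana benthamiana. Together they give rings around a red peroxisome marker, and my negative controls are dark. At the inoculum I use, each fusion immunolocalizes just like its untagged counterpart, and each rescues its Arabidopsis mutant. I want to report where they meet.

Best answer: Most people would simply quantify the working pair against the marker, and here that is right. Trouble arises when a YFP fragment obstructs a small protein's targeting signal, so that a pairing glows while missing an organelle. With untested fusions, you would image both fragment assignments against every marker and vary the tagged end and expression level. Your fusions, however, already localize and function normally. Keep your inoculum, measure colocalization in about ten regions in each of three experiments, and report the interaction at peroxisomes.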